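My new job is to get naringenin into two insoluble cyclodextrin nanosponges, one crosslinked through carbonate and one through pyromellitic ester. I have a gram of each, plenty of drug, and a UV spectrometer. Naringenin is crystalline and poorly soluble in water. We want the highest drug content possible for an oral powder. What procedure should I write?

One liquid has two duties here: it must carry the guest and encourage it to bind. These can conflict, and for a crosslinked solid, carrying probably counts for more, since dissolved molecules can lodge between crosslinks as well as in cavities. My instinct is water, for its hydrophobic push, but it would offer so little naringenin that both polymers could look nearly useless.

Filtering the solid from a strong ethanolic drug solution can give some ten times the loading of the customary freeze-dried aqueous supernatant. Whether naringenin gains that much needs measuring. The polymer must also survive, and pyromellitic networks can become unusably sticky in ethanol, so I'll wet a little of each first and expect to lead with the carbonate.

For any that passes, I'll dissolve 100 mg of drug in 10 mL of absolute ethanol, add 50 mg of carrier, and stir in the dark for 48 hours. Then I'll filter and dry for three days at 25 °C. Matching runs in water and 50% ethanol get the same recovery. I'll choose by extracted drug per carrier mass, after comparing with a physical mixture to check for surface deposits.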